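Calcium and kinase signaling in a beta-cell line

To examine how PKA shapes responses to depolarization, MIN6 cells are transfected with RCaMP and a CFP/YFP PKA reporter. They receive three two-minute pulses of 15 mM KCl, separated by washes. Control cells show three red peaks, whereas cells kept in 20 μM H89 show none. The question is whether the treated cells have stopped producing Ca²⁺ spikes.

RCaMP can remain flat under H89 while spikes continue, probably because it binds Ca²⁺ too weakly to register small rises. Decide with high-affinity YC-Nano50 instead. Co-express it with RCaMP in parallel dishes lacking the PKA reporter, which would occupy the same channels.

Repeat the three pulses with and without H89, maintaining the drug through washes. Both indicators should follow every control pulse. Under H89, reversible yellow/cyan increases that coincide with KCl and exceed buffer-only responses establish that spikes persist in those dishes. They do not establish that spike amplitude is unchanged.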